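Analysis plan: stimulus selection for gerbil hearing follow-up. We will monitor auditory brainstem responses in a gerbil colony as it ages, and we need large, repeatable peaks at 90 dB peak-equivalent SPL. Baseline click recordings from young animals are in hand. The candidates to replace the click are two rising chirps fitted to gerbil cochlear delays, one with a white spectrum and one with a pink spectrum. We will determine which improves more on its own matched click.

We will not predict benefit by realigning click responses, because loud chirps can also shrink basal contributions, probably by separating on-frequency drive from low-frequency drive reaching the same place. Instead, we will record each chirp and its energy-matched click under successive highpass maskers, subtract neighbouring responses, align waveforms within each band, and calculate 100 × (chirp − click)/click from integrated absolute amplitudes. Negative basal values will indicate loss. We expect pink to deepen that loss without raising percentage apical gain, favouring white. This expectation rests on limited human evidence, so the gerbil bands will decide.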